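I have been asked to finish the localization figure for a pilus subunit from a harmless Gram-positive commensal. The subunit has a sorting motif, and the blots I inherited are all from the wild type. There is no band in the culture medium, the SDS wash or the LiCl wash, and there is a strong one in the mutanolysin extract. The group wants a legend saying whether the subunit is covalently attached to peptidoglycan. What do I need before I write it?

Digesting the wall frees trapped and tightly bound proteins along with bonded ones. Since washes break only some non-covalent contacts, I could get these same four lanes from cells with no sortase at all. I therefore need to repeat every fraction, at equal cell equivalents, beside a sorting-motif mutant or a strain lacking all sortases, including pilus sortases. Movement into the mutant's medium or washes would support anchoring. If nothing moves, I will seek the peptidoglycan-linked peptide by mass spectrometry. Today my legend can say only "tightly associated with the cell wall."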